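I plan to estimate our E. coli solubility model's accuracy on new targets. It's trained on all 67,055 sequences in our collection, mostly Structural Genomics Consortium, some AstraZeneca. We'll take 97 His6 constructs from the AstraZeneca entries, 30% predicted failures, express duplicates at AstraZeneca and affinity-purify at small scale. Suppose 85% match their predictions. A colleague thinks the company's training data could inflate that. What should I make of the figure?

The 85% would not estimate accuracy on new targets, and is probably optimistic for that purpose. You trained on the whole collection and are drawing the 97 constructs from it, so the model has already seen every test sequence and its outcome.

Expressing them again gives fresh measurements, but a construct that was soluble before will usually be soluble again. A model that had simply memorised its labels could therefore score well. Your figure would mix fit to the training data with the reproducibility of expression, and the size of the inflation cannot be recovered from it.

Your colleague's concern would be modest if the company's data merely taught the model about local protocols, since they are a minority of the collection. Here they include the answers to the test.

Remove the 97 and their close homologues, including other constructs of the same proteins, then retrain and freeze the predictions before expression. Alternatively, choose targets absent from the collection. Report accuracy separately for predicted successes and failures, alongside the score from always guessing the commoner outcome.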